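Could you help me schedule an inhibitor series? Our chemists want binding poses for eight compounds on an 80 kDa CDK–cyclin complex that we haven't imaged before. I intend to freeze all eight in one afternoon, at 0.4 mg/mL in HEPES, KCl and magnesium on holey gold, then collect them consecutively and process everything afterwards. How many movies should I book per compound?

Your estimate depends on whether extra movies bring new information, and this schedule won't tell you until all the time is spent. When particles share a resting position, probably because one face binds the air–water interface, more images keep measuring the same directions. The neglected ones stay poorly resolved.

Small CDK–cyclin complexes can behave this way to an extreme degree in plain buffer. Since your eight samples share a protein and a preparation, they could all give smeared pockets in which the poses are ambiguous. A tilted stage would repair that only partly.

Put a pilot ahead of the freezing afternoon. Take one compound and freeze the complex with and without 200 µM of the lysine-rich, cyclin B1-like additive peptide, keeping your protein concentration. That addition can make roughly 2.3 Å attainable for an otherwise badly oriented complex, though the evidence is narrow. Screen at least 500 movies, refine in 3D, and compare the spread of views and resolution by direction. Check that any unexplained density isn't peptide.

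Prepare the series in a condition that gives broad coverage without streaks, and confirm each grid with live refinement. Then budget generously, allowing for tens of thousands of movies per structure at that resolution, and let the first complete dataset set the remaining bookings.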